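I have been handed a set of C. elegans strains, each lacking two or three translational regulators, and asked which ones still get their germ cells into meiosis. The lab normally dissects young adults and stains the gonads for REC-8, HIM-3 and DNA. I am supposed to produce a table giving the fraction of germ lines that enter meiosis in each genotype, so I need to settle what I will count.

A HIM-3 signal arises only when a cell both enters meiosis and accumulates the protein. Removing RNA regulators can eliminate the signal while leaving entry intact. That happens in gld-1 gls-1, where counting HIM-3 would make me report a complete block in germ lines that do enter.

I will therefore add an antibody against phosphorylated SUN-1 (pSUN-1), staining about 24 hours after mid-L4. It must be phospho-specific, since SUN-1 itself is present before meiosis. Moving from the distal tip, I will look for a strong drop in nucleoplasmic REC-8 with crescent-shaped nuclei. Nuclear-envelope pSUN-1 beyond that boundary makes the gonad positive, even without HIM-3. Isolated stained nuclei could be dividing, so they will not count. A negative needs nucleoplasmic REC-8 throughout, no crescents and no meiotic staining.

Wild type will check my antibodies and GLH-2 will check penetration, but neither shows that a mutant expresses HIM-3. The failure is known from just one allele combination, so I will test both markers in each unfamiliar strain and list them in my table.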